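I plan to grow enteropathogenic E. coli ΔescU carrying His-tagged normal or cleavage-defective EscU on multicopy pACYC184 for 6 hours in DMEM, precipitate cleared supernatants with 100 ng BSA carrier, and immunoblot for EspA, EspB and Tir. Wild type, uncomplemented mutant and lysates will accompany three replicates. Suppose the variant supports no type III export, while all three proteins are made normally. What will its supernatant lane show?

With export abolished, these proteins need another route into your sample, and the first to consider is leakage. EscU is an inner-membrane protein, so overproducing it could stress the envelope, as could the antibiotic used for plasmid selection. However, pACYC184 has only about 10 to 15 copies per cell, the plasmid confers resistance, and DMEM supports EPEC well for six hours. Mimicking secretion would take substantial lysis, and neither the His tag nor the cleavage defect gives much reason to expect that.

Handling could also contribute, because precipitation concentrates any bacteria left after clearing. A little carryover or ordinary lysis could give traces on a long exposure, but your uncomplemented mutant shares that background. Losses to tubes or filters work in the opposite direction, and strong bands from your positive controls will show that recovery is adequate.

The BSA helps precipitation and adds a band near 66 kDa, somewhat below Tir and well above EspA and EspB. At 100 ng it is far too little to distort migration or mask the membrane, and any antibody cross-reaction would appear in every supernatant lane.

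Expect the variant's supernatant lane to be essentially blank for EspA, EspB and Tir, matching uncomplemented ΔescU, with all three present in its lysate. Wild type and the normal EscU complement should give clear secreted bands. A sensitive protein stain may show the BSA and type III-independent proteins such as EspC. If faint bands exceed the mutant background, probe for cytoplasmic DnaK before calling them secretion.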